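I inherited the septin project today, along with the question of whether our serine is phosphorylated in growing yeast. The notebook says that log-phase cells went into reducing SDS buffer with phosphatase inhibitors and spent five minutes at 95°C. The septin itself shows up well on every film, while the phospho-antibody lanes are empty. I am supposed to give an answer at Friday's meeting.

I can't call this unphosphorylated yet. Cooking cells in SDS can erase a phospho band and leave the total band, even with inhibitors. That isn't known to be common, so I'll check directly before enriching anything. I'll freeze two pellets from one culture, boil one, and break the other with glass beads in cold Triton buffer plus inhibitors, never heating it. I'll run 50 µg of each side by side and probe with both antibodies. A bead-only band, absent from a viable alanine mutant, would mean our blanks came from the preparation.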